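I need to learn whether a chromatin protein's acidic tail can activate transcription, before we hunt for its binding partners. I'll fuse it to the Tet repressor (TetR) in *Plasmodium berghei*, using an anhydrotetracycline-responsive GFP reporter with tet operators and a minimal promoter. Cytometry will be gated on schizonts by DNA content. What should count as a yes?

Most people would worry about mixed stages, but the gate handles that.

What bothers me is that the tail arrives on a carrier, and the drug dislodges both. Carriers can have effects of their own, which such comparisons assign to the passenger. In fly larvae, the Gal4 driver alone can weaken muscle responses to transmitter packets, for unknown reasons, and the transgene gets blamed. TetR is my driver, so I could end up seeking partners for an inactive tail.

TetR without any domain can drive this sort of reporter in *P. berghei*, so repressible GFP won't count. I'll make single-copy fusion and TetR-only lines, identical in locus, promoters and reporter, and compare their protein levels. With those comparable, a yes means that the untreated fusion significantly outshines untreated TetR-only across independent experiments.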